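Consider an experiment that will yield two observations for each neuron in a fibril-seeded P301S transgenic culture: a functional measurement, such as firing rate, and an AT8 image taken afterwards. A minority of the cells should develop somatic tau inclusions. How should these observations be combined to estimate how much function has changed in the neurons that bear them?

Let I, N and U be mean function in inclusion-bearing cells, their neighbours and unseeded P301S neurons. Then:

I − N = (I − U) − (N − U).

The obvious contrast, I − N, therefore equals the change from baseline only if N = U. Any shift shared across the seeded culture cancels.

An extracted image cannot justify that equality. AT8 detects soluble and aggregated phospho-tau, and detergent removes neighbours' diffuse and punctate staining while sparing inclusions. Nor does staining prove impairment, which remains an open question. So measure U directly, alongside seeded and unseeded non-transgenic cultures. Even I − U cannot establish cell autonomy.

Next, diffuse signal can identify a seeding response only if seeding raises it. Labs disagree here, so stain replicate seeded and unseeded cultures with and without extraction, confirm inclusions, and measure inclusion-negative cells blind at identical settings. An unextracted increase exceeding replicate scatter supports classifying without extraction. Otherwise, score inclusions alone by MC1, pFTAA or extraction.

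Use N as the baseline only when neighbours match unseeded neurons in staining and function. In every other case, use U.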